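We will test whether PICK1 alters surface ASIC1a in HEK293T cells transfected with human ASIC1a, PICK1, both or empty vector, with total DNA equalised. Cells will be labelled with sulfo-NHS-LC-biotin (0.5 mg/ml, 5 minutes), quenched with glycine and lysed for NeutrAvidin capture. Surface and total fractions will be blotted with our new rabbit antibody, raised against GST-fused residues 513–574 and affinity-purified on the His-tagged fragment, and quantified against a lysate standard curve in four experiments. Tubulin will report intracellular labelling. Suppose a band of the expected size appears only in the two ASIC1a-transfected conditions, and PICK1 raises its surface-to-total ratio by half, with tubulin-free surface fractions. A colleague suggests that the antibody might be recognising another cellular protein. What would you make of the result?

The obvious reading is that PICK1 increases the fraction of ASIC1a at the cell surface by about half. The tubulin-free surface fractions indicate that labelling stayed outside the cells, the standard curve supports the quantification, and the surface-to-total ratio allows for differences in expression.

Cross-reactivity could undo this if another protein ran at the same size and contributed appreciably to the band. However, an endogenous protein should also appear with empty vector, and a protein induced by PICK1, or PICK1 itself, should appear with PICK1 alone. Both lanes are blank. The colleague's explanation would require an unrelated protein that appears only when ASIC1a is expressed and also happens to match its size, which is far-fetched. Purification on the His-tagged fragment also selects against antibodies to GST.

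The existing controls therefore answer the objection, and the band can be taken as ASIC1a. With the increase consistent across the four experiments, the conclusion holds that PICK1 raises the surface fraction of ASIC1a roughly 1.5-fold in these HEK293T cells.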